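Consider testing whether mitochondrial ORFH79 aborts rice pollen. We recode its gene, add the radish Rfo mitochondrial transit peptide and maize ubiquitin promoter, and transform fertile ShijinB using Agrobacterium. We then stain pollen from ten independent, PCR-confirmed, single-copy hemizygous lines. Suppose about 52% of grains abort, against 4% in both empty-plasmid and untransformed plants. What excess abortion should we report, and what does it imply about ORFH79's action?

I first ask what transformation itself does to pollen. Tissue culture and T-DNA insertion can cause semisterility, especially through translocations, but that would affect occasional lines. It would hardly recur in ten independent ones while sparing the empty-plasmid plants, which also control for selection and staining.

Next I consider the radish peptide, which might fail to import ORFH79, remain attached or be harmful itself. Mitochondrial import and processing are well conserved among flowering plants, so failure is unlikely, and a mislocalised fusion or the short peptide alone would have to kill virtually every carrier grain. A blot of mitochondrial fractions would confirm location and size, but I see little reason to favour that explanation.

A single-copy hemizygote passes the gene to half its pollen. If all carriers abort and the others fail at the background rate, I expect 50% plus 2%, which is exactly 52%. Damage acting through the parent's anther tissue would have no reason to stop at half.

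I would report an excess of 48 percentage points, equivalent to 50% of otherwise viable grains. This supports ORFH79 acting gametophytically, aborting essentially every grain that inherits it. Near-zero transgene transmission through pollen, with normal transmission through eggs, would confirm that the aborted grains are the carriers.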